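Yeast with the powerful TDH3 promoter driving an auxin receptor can be worse at destroying a tagged protein than yeast with a moderate one, I read. Possibly the spare receptors hold target and degradation machinery apart. What I take from it is that an input can keep increasing after the job it serves has begun to suffer.

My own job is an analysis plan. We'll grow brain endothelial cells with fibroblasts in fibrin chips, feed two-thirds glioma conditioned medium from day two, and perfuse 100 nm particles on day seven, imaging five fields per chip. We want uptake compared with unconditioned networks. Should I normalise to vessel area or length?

That feed is our TDH3, a high setting with no moderate one beside it, and the job at risk is carrying flow. With colorectal medium, going to half or beyond gives more tumour-associated marker but warped, unreliably perfused networks. I can only suspect the same of glioma medium. If so, either denominator would count vessels that saw no particles, and I'd underestimate uptake.

Before choosing one, I'll have the dose set by perfusion. We'll pilot one-third and lower from 48 hours, removing supplemental VEGF and FGF at 24 hours, controls included, and also try leaving them in. I'll take a condition that reshapes vessels yet dependably fills with 70 kDa dextran, then normalise to dextran-filled area.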